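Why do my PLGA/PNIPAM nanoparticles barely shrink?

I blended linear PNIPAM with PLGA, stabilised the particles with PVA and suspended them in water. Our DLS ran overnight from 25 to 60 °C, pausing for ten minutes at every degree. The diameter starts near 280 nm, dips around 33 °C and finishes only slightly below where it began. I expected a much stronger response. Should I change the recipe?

Most people would add more PNIPAM, but try faster heating first. With uncrosslinked chains, hot size depends on how quickly you cross the transition. Your slow programme could hide nearly all the shrinkage, and longer pauses won't recover it.

Measure at 25 °C, heat straight to 60 °C at 10 °C/min or faster, wait about 30 seconds and measure again. Report 100 × (1 − hot diameter/cold diameter) with the achieved rate, weighting, medium and time since heating. Use separate stepped runs only to locate the transition.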